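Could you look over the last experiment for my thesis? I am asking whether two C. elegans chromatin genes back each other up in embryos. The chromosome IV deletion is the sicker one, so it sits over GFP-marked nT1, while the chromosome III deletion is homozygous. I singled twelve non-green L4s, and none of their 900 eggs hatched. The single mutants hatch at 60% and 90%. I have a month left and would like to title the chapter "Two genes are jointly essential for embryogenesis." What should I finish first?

Rebuild the double mutant without nT1 before you commit to that title. Keep the chromosome IV deletion homozygous and balance the other, using hT2 if it covers your locus. With only a month, it may be quicker to self unbalanced heterozygotes, single their offspring and genotype each mother after she lays.

Your non-green worms have lost nT1, but the parental balancer can still influence the result. The repair mutants mus-81; him-6 and slx-1; him-6 look completely inviable out of nT1 stocks, whereas about one egg in five or six survives with hT2, which is therefore preferred for them. Nobody knows why, and whether your genes behave similarly is untested. More eggs from the present stock cannot settle it.

Score first-generation homozygotes against the independent expectation, 0.60 × 0.90 = 0.54. If larvae appear, try propagating them without a balancer, confirm their genotype and test a second allele when you can. Report both routes, favoring the one those checks support. A second zero would support your title. If time runs out, write that no eggs hatched from nT1-derived homozygotes and that the balancer may contribute.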